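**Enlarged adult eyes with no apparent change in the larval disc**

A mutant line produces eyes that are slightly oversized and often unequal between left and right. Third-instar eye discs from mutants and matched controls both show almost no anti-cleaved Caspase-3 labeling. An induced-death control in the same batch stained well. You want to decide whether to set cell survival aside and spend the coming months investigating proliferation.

**Possible cause:** The mutant may have lost normal progenitor death that your stain never detected. Caspase-3 antibody can label induced apoptosis well yet miss the baseline, so the successful control cannot make two blank genotypes informative. Neither can a larger sample.

**Action:** Establish whether you can see death in normal discs before looking for its loss.

1. Stain fresh controls and mutants with anti-cleaved Dcp-1 (Cell Signaling, Asp216), beginning at 1:200, plus phalloidin.
2. Take matched confocal stacks and look immediately ahead of the morphogenetic furrow for a band.
3. Using maximum projections and a common threshold, score the percentage of the anterior eye field that is positive. Whole-disc scores dilute the signal.
4. Verify any control signal by driving *reaper*, *hid* and *grim* knockdown with *optix*-GAL4. The score should approach zero.

**Interpretation:** A specific signal that shrinks in mutants makes reduced apoptosis worth pursuing.

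**Caution:** Evidence for the band is slim, and some labs find normal discs nearly blank with Dcp-1 too, for unknown reasons. If yours are, record that both markers detected little and leave altered survival unresolved.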